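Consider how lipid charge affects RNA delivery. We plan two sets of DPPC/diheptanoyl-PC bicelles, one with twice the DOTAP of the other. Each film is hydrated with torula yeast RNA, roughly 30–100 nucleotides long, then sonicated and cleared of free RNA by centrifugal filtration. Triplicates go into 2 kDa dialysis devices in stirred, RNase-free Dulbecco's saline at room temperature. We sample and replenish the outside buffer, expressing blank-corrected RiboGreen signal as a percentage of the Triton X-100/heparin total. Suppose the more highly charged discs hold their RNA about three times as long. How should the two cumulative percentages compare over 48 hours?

An RNA molecule in this experiment must do two things before it is counted: leave its bicelle and cross the dialysis membrane. It begins bound to DOTAP headgroups. Once in saline, its electrostatic contacts are partly screened, and it may detach, rebind and eventually diffuse away, taking about three times as long on the more highly charged discs.

It then meets a membrane with a 2 kDa cutoff. At roughly 330 Da per nucleotide, a chain of 30–100 nucleotides weighs about 10–33 kDa, five to sixteen times that cutoff, and is hydrated, charged and partly folded. Flexibility can let a chain slip through pores somewhat below its nominal size, but for the assay to report release, passage would have to be faster than detachment. Here it will be negligible, so the freed molecule stays inside with the lipid, however well the outside is stirred or replenished. Only fragments of a few nucleotides would cross readily. RNase-free saline at room temperature will generate few of these, and RiboGreen detects them poorly. The Triton/heparin total will still look healthy, because that measurement requires no membrane crossing.

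Meanwhile, the disc itself changes. Diheptanoyl-PC is only about 480 Da and has a monomer solubility of roughly 1–2 mM, so it can escape over hours. As the rims lose it, the discs are likely to merge into larger sheets or vesicles, leaving the RNA on a different carrier from the one prepared.

Both cumulative percentages should therefore stay near zero and be essentially indistinguishable over 48 hours, with the threefold difference hidden. Revealing it requires a membrane that passes free RNA quickly while retaining the particles, perhaps 100–300 kDa, verified with an RNA-only control and a check for lipid leakage. The outside buffer should also contain diheptanoyl-PC near its free concentration in the preparation, with matching RiboGreen standards and particle sizing before and after.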